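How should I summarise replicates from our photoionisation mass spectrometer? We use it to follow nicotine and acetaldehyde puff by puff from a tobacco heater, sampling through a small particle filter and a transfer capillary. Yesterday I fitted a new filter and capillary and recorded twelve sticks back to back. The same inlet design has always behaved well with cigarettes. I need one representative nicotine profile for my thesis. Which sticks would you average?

Most people would drop the opening sticks as warm-up and average the rest. With heated tobacco, that can select your worst data. Material collecting in the inlet can soak up more and more nicotine, weakening and delaying its signal even where cigarettes read consistently.

Overlay nicotine and acetaldehyde for each stick. Average from stick one, while their peaks still coincide, and stop before nicotine slips behind or shrinks, perhaps after three or four. The evidence comes from a different instrument, so check that renewing your inlet brings back the original profile.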